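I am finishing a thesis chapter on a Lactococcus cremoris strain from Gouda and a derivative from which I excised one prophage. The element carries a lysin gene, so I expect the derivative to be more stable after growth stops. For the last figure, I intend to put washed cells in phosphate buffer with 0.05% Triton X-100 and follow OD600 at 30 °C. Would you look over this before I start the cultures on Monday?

Triton at 30 °C is the standard choice, but it permeabilizes the membrane, so your curves could overlap even if excision has a real effect. Leaving it out at that temperature often produces too little lysis to tell.

Expand the figure to four panels, covering 30 °C and 37 °C with and without your detergent. Treat the panel for 37 °C without Triton as central, since warmth encourages lysis without detergent masking.

Use at least three independent cultures per strain, taken at about OD600 0.6, washed, and adjusted to about 0.7 in 50 mM potassium phosphate, pH 7.0. Share each among all panels, giving each temperature its own plate. From blank-corrected readings taken 15 minutes apart, plot 100 × (1 − ODt/OD0), with OD0 as the first reading. Look within panels for separation beyond culture variability, and reproduce it on a second day.

Your derivative might actually lyse faster, because lysin-carrying prophages can protect their hosts. There is too little evidence to predict an effect size, and you should restore the prophage before crediting it with any change.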